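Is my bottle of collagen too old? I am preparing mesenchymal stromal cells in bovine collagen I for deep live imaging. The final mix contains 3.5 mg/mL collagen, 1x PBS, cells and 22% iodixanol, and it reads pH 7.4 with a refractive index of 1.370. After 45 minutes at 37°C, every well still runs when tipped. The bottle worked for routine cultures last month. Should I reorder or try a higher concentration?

Let the collagen gel before it meets any iodixanol. That additive reversibly blocks fibril formation, sometimes at just 3%, so your bottle is probably fine.

Recast with plain medium in its place and warm until the wells pass your tipping test. Next, soak in isotonic 22% iodixanol medium with two or three changes, allowing about an hour for 1 mm thickness, and keep it there for imaging. Soaking still needs validating, so check gel integrity and cell health over your full imaging period. A gel that must set with iodixanol inside needs covalent crosslinks.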